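A hasty reader would call an additive harmless because bacteria initially grow at their usual rate in it. I have been reading how heat output exposes that mistake. A later metabolic phase may be strongly affected, and changes in maximal rate and apparent nutrient affinity can offset each other within one rate. My note to myself is that a single summary can understate a large change in one of its ingredients.

Now for my own job.

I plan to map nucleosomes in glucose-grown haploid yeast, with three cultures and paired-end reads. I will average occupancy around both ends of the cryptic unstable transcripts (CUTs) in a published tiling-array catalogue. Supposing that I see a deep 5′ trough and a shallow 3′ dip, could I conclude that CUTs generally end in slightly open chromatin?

My average is a summary too, with catalogue entries for ingredients. A pronounced dip in a few would come out as a shallow dip in all. Unlike growth phases, though, my groups cannot be read off the curve. I need an independent test of what defines a CUT, namely accumulation when the exosome subunit Rrp6 is lost.

About a fifth of array-defined CUTs fail that test by RNA-seq, and they dominate the 3′ dip, probably because some are really stable transcripts. So I could not draw that conclusion yet.

I will get replicated, strand-specific RNA-seq from matching wild-type and rrp6Δ cells, and confirm entries with a sustained rise of roughly twofold or more. Poorly covered entries stay undecided. Then I will plot the full, confirmed and unconfirmed sets in unscaled 500 bp windows around each end. If the confirmed profile is flat, I will report no well-defined 3′ depleted region.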